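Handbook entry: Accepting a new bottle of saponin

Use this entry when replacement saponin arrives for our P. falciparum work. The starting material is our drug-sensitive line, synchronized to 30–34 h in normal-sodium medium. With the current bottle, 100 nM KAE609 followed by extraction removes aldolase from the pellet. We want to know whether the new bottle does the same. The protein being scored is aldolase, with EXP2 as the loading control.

When locating another protein, we compare 0, 100 nM and 1 µM and rely on 1 µM, because cytosolic enzymes that escape less readily than aldolase can look organellar. Here aldolase is itself the subject and stands in for nothing else, so the usual comparison is enough.

1. Confirm the stage by smear, because rings can retain aldolase and make good saponin look faulty.
2. Incubate matched aliquots with vehicle or 100 nM KAE609 for 2 h. Prepare one pair per bottle, so that the old stock provides a positive control.
3. Bring each aliquot to 0.05% saponin without removing the drug, which keeps the membrane sensitized.
4. Rinse twice with PBS to remove released protein, then dissolve the pellets in 2% SDS.
5. Blot equal parasite equivalents for both proteins. EXP2 distinguishes true release from a lost pellet.
6. Accept the bottle if aldolase disappears with drug and remains with vehicle, since that shows drug-dependent release. If only the new bottle fails, replace it. If both fail, recheck the culture before changing the dose.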